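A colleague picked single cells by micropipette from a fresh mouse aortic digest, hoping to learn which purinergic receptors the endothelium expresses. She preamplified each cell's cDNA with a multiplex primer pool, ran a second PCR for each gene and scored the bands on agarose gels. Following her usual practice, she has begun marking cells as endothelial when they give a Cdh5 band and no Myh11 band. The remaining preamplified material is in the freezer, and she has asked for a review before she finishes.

This scoring could reject every endothelial cell, because fresh aortic endothelium can carry trace Myh11 throughout, and endpoint bands can make traces resemble full expression. She should rerun the frozen material by qPCR beside identically processed aortic smooth muscle cells. If weak Myh11 is widespread, she can start with a threshold halfway between the groups' median Ct values, as long as a clear gap surrounds it. Cdh5-positive cells with weaker or absent Myh11 qualify, while overlapping cells remain ambiguous. Qualifying cells should also express Gpr116 and Eltd1 and largely lack the smooth muscle genes Lgr6 and Mrgprf.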